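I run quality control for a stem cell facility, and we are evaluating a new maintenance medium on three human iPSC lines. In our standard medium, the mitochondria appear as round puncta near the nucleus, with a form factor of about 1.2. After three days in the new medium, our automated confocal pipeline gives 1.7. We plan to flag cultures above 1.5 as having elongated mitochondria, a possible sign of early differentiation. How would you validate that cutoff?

Start by testing whether flagged cultures actually have longer mitochondria. Your pipeline computes perimeter²/(4π × area), which is 1 for a circle. A punctum dividing into two equal, touching circles would ideally score 2 and pass your cutoff with no fusion at all. Crowding near the nucleus also makes separate fragments easy to merge optically.

Fix sister wells of all three lines on day three for transmission electron microscopy. For each medium, collect around 100–150 mitochondrial profiles and measure the distance between the two farthest points on each outline. Compare these maximum Feret diameters as complete distributions and as averages per line, because any single section may cut across a tubule. Also view the original images behind the highest scores.

Keep the label "elongated" only if the profiles are longer and you see continuous tubules. Smaller profiles would point to fragmentation, in which case membrane potential, autophagic flux and mitochondrial DNA copy number would help you assess mitophagy. How often scores mislead in iPSCs is uncertain, so label the flag "less circular" until you have checked.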